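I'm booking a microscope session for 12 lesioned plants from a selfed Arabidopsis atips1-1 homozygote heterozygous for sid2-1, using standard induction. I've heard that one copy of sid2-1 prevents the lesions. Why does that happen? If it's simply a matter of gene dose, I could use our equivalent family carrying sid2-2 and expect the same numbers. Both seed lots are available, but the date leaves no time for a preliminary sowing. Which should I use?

The cause isn't known. The lesions need salicylic acid, which SID2 helps make, and one defective copy may lower it enough to prevent them. The effect could instead be peculiar to sid2-1 or come from a linked modifier, so you can't assume the same numbers for sid2-2.

Use the sid2-1 family, for which you can count on about one lesioned plant in four. Establish 80 plants, giving an expected 20 and about 97.5% confidence of at least 12. Book the microscope for shortly after the fourth day of induction.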